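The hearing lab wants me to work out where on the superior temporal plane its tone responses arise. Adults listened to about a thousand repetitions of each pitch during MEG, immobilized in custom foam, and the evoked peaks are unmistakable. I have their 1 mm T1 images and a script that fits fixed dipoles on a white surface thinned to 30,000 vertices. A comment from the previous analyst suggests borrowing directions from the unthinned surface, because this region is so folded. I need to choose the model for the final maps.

Both the script and the suggestion take their directions from the white boundary alone. At this density, full-resolution or patch-averaged normals amount to a nudge of about 10°, while MEG begins to discriminate at roughly 15°. I expect nothing from either. The worthwhile change is to point dipoles across the cortex toward their pial partners. Such link vectors differ from the normals by around 25°, and these quiet, stable recordings should be sensitive to that.

1. I will reconstruct white and pial surfaces with matched vertices and inspect them. If the segmentation is doubtful, I will consider loose orientation constraints.
2. I will thin the white mesh by deleting vertices, keep exactly the same survivors on the pial mesh, and copy the triangulation. Everything depends on this, because thinning them independently loses the pairs.
3. I will put a source at each white location w, orient it as (p − w)/‖p − w‖ using its pial partner p, and calculate new lead fields.
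4. With signs made consistent, I will measure the angle between candidate directions a and b as atan2(‖a × b‖, a · b). An average below about 15° promises little.
5. To find our own threshold, I will simulate patches at our signal-to-noise ratio and invert with orientations rotated in increments of about 7°, noting where free energy drops 3 below the true model's. Noise matters more here than co-registration error.
6. I will invert the same tone data under every candidate and subtract the free energy obtained with the script's original normals. Differences above 3 and below −3 get separate tallies.
7. I will compare orientation methods, and location surfaces if I vary them, across listeners with random-effects family inference. I will also inspect the peaks, which may move by about a centimeter.

The basis for all this is narrow, covering visual and motor responses under an empirical Bayesian beamformer, so step 6 has to decide it for hearing. A win would show better fit without proving how the columns run, and I would not assume it extends to induced activity or coarser meshes.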